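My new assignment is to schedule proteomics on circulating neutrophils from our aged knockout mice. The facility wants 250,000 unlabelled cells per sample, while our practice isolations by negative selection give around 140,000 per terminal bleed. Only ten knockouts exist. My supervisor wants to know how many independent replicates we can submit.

Pooling pairs gives five, but I may be losing recoverable cells. Platelet-coated neutrophils are common in mouse blood, stay coated through washes, and probably leave with the discarded fraction. Eliminating platelets beforehand could roughly double the harvest, allowing one sample per mouse. Support for that is slim, so spare animals come first. With approval, I will inject anti-GPIbα intravenously at about 2 µg/g, wait overnight, and check for over 90% depletion before bleeding. I will promise ten replicates only if counts suffice, recovery beats isotype controls and the cells remain unactivated.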